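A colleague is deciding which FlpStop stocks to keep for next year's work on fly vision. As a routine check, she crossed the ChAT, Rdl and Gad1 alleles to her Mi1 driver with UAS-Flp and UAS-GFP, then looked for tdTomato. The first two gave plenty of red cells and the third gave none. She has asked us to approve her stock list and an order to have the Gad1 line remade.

Hold the order, because a sound Gad1 stock would look exactly like this. Her check assumes that GAL4 and Flp will light up a UAS reporter wherever it sits. In fact, an insertion can stay wholly dark, apparently when the cell keeps the surrounding gene silent.

Mi1 is cholinergic, so it uses ChAT but not the GABA-making enzyme Gad1. Rdl fits too, since it encodes a GABA receptor, which cholinergic cells can express. A remade insertion at the same site would probably be just as dark.

She should first cross the Gad1 allele to nSyb-GAL4 with UAS-Flp. Her ChAT brains already vouch for the Mi1 driver, Flp and staining. If a reproducible subset of neurons turns red, she should keep the stock and record zero labelling in Mi1 as a valid result. If none does, she should investigate the stock or cross.

For next year's crosses, she should predict each allele in each cell type separately. Silencing is only a hypothesis, so learning whether the dark cells inverted would require orientation-specific PCR on sorted cells.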